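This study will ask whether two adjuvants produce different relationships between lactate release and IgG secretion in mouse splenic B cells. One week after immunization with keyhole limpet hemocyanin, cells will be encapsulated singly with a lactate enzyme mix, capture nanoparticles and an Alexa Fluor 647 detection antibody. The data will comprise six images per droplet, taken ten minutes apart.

The usual analysis would convert bead-to-droplet ratios directly into secretion rates. However, ratios can hide dye destruction by cells exposed to the mix, which may differ between adjuvants.

We will therefore run every preparation with and without mix and first calculate whole-droplet loss: 100 × (starting intensity − subsequent minimum) / starting intensity. Values above the median plus three standard deviations of occupied, mix-free droplets will mark IgG as unmeasurable. Because exclusion favors low lactate producers, we will report each arm's flagged fraction. If many droplets fade, population IgG comparisons will use the mix-free runs.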